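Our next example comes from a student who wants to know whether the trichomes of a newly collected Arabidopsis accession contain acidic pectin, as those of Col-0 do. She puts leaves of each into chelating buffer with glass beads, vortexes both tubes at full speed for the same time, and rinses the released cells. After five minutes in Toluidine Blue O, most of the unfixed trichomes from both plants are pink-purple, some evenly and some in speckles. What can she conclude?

Most of you would score the slides as they stand and read pink-purple as acidic pectin, and here you would be right. When would five minutes mislead us? It happens with trichomes released by gentle magnetic stirring. Those mostly stay clear or faint at first and need about an hour, probably because undamaged cells let the dye in slowly. But look at her preparation. She vortexed both tubes, and vortexed trichomes colour within the customary few minutes. She has no reason to repeat the work with a longer incubation.

So she carries on, viewing aqueous mounts by brightfield. She classes each whole trichome as pink-purple, blue-green, mixed or faint/unstained, and divides each count by the total examined. Speckled and even staining both count, while clumps stuck to the outside are ignored as probable leaf debris.

Her conclusion is that both accessions have acidic pectin in their trichome walls. If she sees no blue-green, a little lignin could still be present, and she would need a permanganate-based stain to pursue that separate question.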